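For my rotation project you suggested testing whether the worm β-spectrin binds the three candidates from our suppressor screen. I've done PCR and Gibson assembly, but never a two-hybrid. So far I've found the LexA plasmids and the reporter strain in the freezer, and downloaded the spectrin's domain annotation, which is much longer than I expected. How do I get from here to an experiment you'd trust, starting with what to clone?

Clone the spectrin (UNC-70) as overlapping LexA baits, and each candidate as an activation-domain prey. Use cDNA, since yeast won't reliably splice worm introns, and Gibson is fine.

I'd start with five baits: the actin-binding domain with repeats 1 and 2, then repeats 2 to 7, 7 to 12, 12 to 17, and repeat 17 through the PH domain. Check the ends against AlphaFold so you don't cut mid-repeat. Add two running from the second calponin-homology domain (CH2) through repeat 1, with and without CH2's first helix. In mammalian β-spectrins that helix can mask nearby sites even with CH1 removed, and the pair tests whether the worm's does too. Keep candidates full length unless they have signal peptides or membrane spans, in which case use the cytoplasmic parts.

- First check the strain's genotype against your plasmid markers, and find a matching prey vector and positive control pair. L40 reports through HIS3, whereas EGY48 uses LEU2 and its usual preys need galactose.
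- Sequence the constructs, transform by lithium acetate, and confirm expression by blot.
- Test each bait with empty prey. For HIS3, try 0 to 25 mM 3-AT and use the lowest dose that stops growth.
- Spot tenfold dilutions of all 21 pairs, three colonies each, and read after three to five days at 30 °C. Include each prey with an unrelated bait, and the trimmed CH2 bait with an unrelated prey, since cut domains can be sticky.

I'd trust a hit that repeats, activates lacZ too, and holds up in a swapped orientation or pull-down. Suppressors often act without binding, so negatives are quite possible. Bring me your boundaries before ordering primers.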